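A protein called CD107a appears on a T cell's surface when it fires its granules. It can expose recognition of healthy cells even when another indicator, TNFα, barely moves, probably because TNFα needs a stronger stimulus. Trusting TNFα alone makes self-reactive cells look harmless.

Biochemists meet a similar trap with AirID, an enzyme that tags proteins with biotin. Checking whether it tags itself suggests that it is inactive, possibly because it lacks exposed attachment sites. In both fields, genuine activity must clear an additional hurdle to be seen.

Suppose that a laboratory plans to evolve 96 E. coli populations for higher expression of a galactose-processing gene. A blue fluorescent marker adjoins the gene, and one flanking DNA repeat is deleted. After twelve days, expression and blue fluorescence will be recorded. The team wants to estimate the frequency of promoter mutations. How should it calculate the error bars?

Error bars depend on what is being counted, and here one category would be defined by a signal's failure to appear. That category collects everything that misses the extra hurdle. Gene duplication is the activity, blue light is the indicator, and the hurdle is that the marker must be copied too. Cells gain nothing by including it, so the apparent promoter frequency can be too high, however narrow its interval.

Deleting the repeat removes only the easiest way to duplicate. Other duplications can still outcompete promoter mutations and leave the marker behind. Before doing statistics, the team should count copies of the selected gene by quantitative PCR, against a distant single-copy site and the ancestor, and sequence the promoter in the same clones. Single-copy clones with ancestral promoters stay unassigned. The error bars belong on these verified counts, with each population as one replicate.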